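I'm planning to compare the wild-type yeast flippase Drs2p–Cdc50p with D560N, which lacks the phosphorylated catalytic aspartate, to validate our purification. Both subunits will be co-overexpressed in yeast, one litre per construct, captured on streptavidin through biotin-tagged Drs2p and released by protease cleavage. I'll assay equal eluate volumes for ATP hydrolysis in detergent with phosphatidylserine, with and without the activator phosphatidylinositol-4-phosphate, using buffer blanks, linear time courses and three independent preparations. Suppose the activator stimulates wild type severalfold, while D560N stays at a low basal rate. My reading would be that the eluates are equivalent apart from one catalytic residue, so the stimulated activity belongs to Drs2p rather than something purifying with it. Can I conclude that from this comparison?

Buffer blanks and linear time courses address spontaneous hydrolysis and substrate depletion, while three preparations guard against a chance difference. D560N is an appropriate inactive control because it cannot form the phosphoenzyme. Stimulation by phosphatidylinositol-4-phosphate is also what Drs2p should show, and a contaminant that simply sticks to the resin should appear in both eluates. The proposed result would thus favour Drs2p.

The argument nevertheless requires the mutant eluate to contain a comparable amount of comparable complex. Equal culture and eluate volumes do not establish that. An inactive pump can differ in expression, folding, trafficking or stability, and association with Cdc50p can depend on the conformations Drs2p visits during its cycle. D560N could therefore yield less protein, or protein with less partner attached. No stated measurement checks this, and a systematic difference would recur in all three preparations.

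Would that alter the conclusion? An ATPase carried along by the complex would be recovered in proportion to it. If little mutant complex were recovered, both it and the passenger would be scarce, giving a low rate whichever enzyme was responsible in wild type. D560N would then amount to a mock purification, which controls for resin background but not for something purifying with Drs2p. The activator's specificity makes such a passenger less likely, but excluding it is the purpose of this comparison.

Equivalence of the eluates cannot be concluded from the assay as described. Run aliquots of each on a quantitative stained gel, with immunoblotting if needed to see Cdc50p, and compare activity at matched amounts of Drs2p. If the mutant has similar Cdc50p content and background bands yet remains unstimulated, assign the stimulated activity to Drs2p.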